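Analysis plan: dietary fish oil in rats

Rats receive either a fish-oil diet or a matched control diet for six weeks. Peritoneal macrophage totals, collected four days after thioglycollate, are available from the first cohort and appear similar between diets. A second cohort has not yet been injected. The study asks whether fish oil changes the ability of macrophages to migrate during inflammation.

By day 4, cells have had time to leave as well as arrive. A diet that slowed both processes could leave totals unchanged. This possibility is unproven in rats, so we will test movement directly.

We will first establish a rat dose of lipopolysaccharide (LPS) that clearly reduces control macrophage recovery. On day 4, animals on each diet will be randomized to intraperitoneal LPS or vehicle and lavaged four hours afterward. Log live macrophage counts will be modeled on diet, challenge, and their interaction. Exponentiating the interaction gives Q, the LPS-to-vehicle ratio on fish oil divided by that on control feed. A Q above 1 suggests slower departure.

Irrespective of those results, LPS-unexposed cells will undergo transwell testing with and without MCP-1, with each condition compared separately.

An effect requires a confidence interval for Q excluding 1 and transwell agreement. Normal migration requires both assays' intervals to lie within preset equivalence margins. Other outcomes will be reported as unresolved or assay-specific, and disagreement will prompt viability and cytokine checks, because diet may alter LPS responsiveness.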